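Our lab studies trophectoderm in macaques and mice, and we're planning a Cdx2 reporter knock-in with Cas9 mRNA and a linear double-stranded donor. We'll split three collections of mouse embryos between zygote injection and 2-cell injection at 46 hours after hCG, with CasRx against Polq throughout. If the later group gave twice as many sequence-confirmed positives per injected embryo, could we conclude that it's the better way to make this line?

With any preferred stage, I ask whether it will be used in the species that supports it, because outwardly similar embryos can handle a DNA break differently. Your macaques illustrate the danger. In cynomolgus, zygotes appear to do best, with a steep, unexplained drop at two cells and another at four, so POLQ knockdown belongs with zygote injection there.

For this line, however, both the test and the application are in mice, where a roughly twofold benefit from late 2-cell injection is normal. So yes, accept that result. Keep the Polq knockdown and inject at two cells, 45–48 hours after hCG.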